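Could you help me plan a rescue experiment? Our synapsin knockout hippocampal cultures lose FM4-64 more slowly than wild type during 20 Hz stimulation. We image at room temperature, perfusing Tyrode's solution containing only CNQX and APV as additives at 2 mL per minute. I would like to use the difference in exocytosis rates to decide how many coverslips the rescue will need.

Your perfusate contains no dye scavenger. Flow alone can leave FM4-64 in fused membrane until retrieval, so your difference could reflect dye retention as well as exocytosis.

Before sizing the rescue, remeasure both genotypes with about 1 mM Advasep-7 or Captisol flowing from the wash through every train. Success differs among labs, so also run FM2-10, which dissociates much faster, with scavenger in each genotype. If it outpaces FM4-64, improve clearance. Once the dyes agree, calculate your sample size from the new difference and variance, leaving out the old recordings.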